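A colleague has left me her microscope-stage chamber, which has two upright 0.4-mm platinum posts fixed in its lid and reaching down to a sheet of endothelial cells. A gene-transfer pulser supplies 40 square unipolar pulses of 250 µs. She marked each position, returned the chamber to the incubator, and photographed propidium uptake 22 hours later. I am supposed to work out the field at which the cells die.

Most people would overlay a simulated field on her photographs and read off the contour matching the dead zone. I cannot trust either half of that match. With pulses of about 100 µs or more, a slender negative post can become sheathed in bubbles, shifting the field at both posts in ways I cannot correct. By 22 hours, dead cells may have floated away and survivors moved inward, so the edge would sit at too high a field.

I will rebuild the lid, starting with a 1.2-mm cathode and 0.5-mm anode on 2.2-mm centers, and stain new cultures after 2–4 hours. I will model that chamber at 1 V, taking the field 5 µm above its floor. Then I will measure from the anode center to the edge, square to the line of the posts, and scale the field there by my voltage.

This has not held uniformly across labs, and the dimensions are provisional. I will watch the strongest train for gas, compare staining times through 24 hours, and confirm the threshold at another voltage.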